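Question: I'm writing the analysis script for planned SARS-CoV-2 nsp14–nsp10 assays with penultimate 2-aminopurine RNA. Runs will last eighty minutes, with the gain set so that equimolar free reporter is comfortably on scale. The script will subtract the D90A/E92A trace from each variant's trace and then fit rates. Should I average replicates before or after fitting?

Best answer: Detector saturation often spoils fits, but your gain setting covers complete conversion. The weak point comes earlier, where a protein-containing reaction is treated as pure background. Whatever real turnover a background sample has gets removed from every result. If D90A/E92A cuts slowly, your weak variants will look dead and your wild-type plateau will appear to sag.

Reports on this mutant conflict, with no known explanation. It can lag and then climb in your type of assay when nsp10 is present, while remaining silent by FRET or gel in other hands.

Check yours by running the separately purified mutant and nsp10 individually and combined, at unchanged concentrations. A similar climb from either alone implicates contamination. One that needs both is consistent with intrinsic activity, though also with wild-type carryover.

In the script, calculate conversion as (F − F_RNA)/(F_free − F_RNA), using enzyme-free RNA and equimolar free reporter. Treat D90A/E92A as another unknown, extract each replicate's lag and subsequent slope per unit enzyme, and average afterwards.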